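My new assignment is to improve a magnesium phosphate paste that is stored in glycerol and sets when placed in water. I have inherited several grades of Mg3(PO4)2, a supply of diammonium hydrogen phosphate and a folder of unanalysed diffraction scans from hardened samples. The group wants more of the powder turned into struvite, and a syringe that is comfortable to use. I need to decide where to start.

What limits this reaction? If it were surface area, I would pick the finest grade. But all the water has to work its way in, and fine powder probably closes that route early, even in tiny samples. I could end up with just as much leftover powder and hardly any struvite, because dittmarite needs only a sixth as much crystal water.

So I will start near 13 µm. If the syringe is too stiff, I will swap roughly 25% for a 3–4 µm grade, leaving salt and glycerol unchanged. That mixture should flow better than either grade alone, at some cost in struvite.

For the scans, I need to separate how much reacted from what it became. I will refine the weight fractions, convert them to moles and calculate P/(P + 3R), with P covering struvite, dittmarite and newberyite, and R the unreacted Mg3(PO4)2. Residual weight alone would mislead me, since bound water dilutes it.

Support for this size effect is limited, so I will see whether our own scans bear it out.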